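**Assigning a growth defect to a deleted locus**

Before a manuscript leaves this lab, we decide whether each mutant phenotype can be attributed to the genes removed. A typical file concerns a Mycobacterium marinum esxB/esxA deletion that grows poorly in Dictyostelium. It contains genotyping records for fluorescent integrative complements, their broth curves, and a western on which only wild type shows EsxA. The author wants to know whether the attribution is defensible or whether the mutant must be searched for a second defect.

The attribution depends on whether the complement restores growth. Empty lanes are no reason to declare failure, because an integrative complement can grow about as well as wild type with undetectable EsxA. Growth probably needs less protein than the blot does.

1. Retain every clone with correct integration, an unmutated insert, a confirmed native deletion and normal broth growth. Provisionally expect near-wild-type growth in amoebae. This step matters most, since demanding a band can eliminate working controls.
2. Name two or three clones before infecting, and report them all. This prevents selection for the desired answer.
3. Probe lysates and filtrates for both proteins, including long exposures beside the mutant. Trace EsxB indirectly supports EsxA production because they are coexpressed. Run dilutions of wild-type lysate, since one strong band does not establish a detection limit.
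4. Infect with the complements, wild type and mutant at similar starting loads. Follow fluorescence for about 72 hours at 25°C in at least three independent experiments. Normalize each curve to its initial value so that you compare growth.
5. Calculate (complement − mutant)/(wild type − mutant) from fold changes at a preselected time. Zero means no rescue and one means full rescue. Take uncertainty from variation between experiments, because wells on one plate share their errors.
6. Attribute the defect to the locus if growth reproducibly exceeds the mutant's and approaches wild type's. Report expression separately.
7. If rescue fails, examine the envelope lipid PDIM by thin-layer chromatography. Hemolysis is no substitute, because PDIM-deficient bacteria can lyse red cells yet grow poorly in amoebae. Reduced but detectable EsxA secretion is a weak explanation by itself.

Direct evidence is limited, and some blot-negative clones may fail, so never skip the infection. Claims about secretion, hemolysis, vacuole damage or virulence in animals need their own measurements.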